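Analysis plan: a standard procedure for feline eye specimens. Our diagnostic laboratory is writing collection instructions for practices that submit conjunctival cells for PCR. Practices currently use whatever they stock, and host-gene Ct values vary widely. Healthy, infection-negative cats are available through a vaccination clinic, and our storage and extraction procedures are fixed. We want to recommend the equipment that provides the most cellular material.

A host-gene Ct reflects only the cells that were contacted, detached, retained and released, so abrasiveness predicts it poorly. We therefore expect small flocked swabs to beat cervical brushes by two to three cycles, or roughly fivefold. Few models have been evaluated, so each cat will receive both, with eyes randomised. From duplicate albumin reactions, we will calculate ΔCt as brush minus swab, check normality and run a paired t-test. Our recommendation will follow the yield ratio, (1 + E)^(mean ΔCt), where E is fractional amplification efficiency. Diagnostic sensitivity will remain untested.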